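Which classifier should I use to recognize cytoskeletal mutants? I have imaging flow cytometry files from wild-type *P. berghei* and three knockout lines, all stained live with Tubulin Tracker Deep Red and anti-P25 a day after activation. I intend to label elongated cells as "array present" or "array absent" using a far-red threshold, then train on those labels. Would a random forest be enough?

**Best answer:** Repair the training labels before choosing a model. Normal ookinetes usually stay dark when stained intact at 24 hours, although the same probe works on 4-hour zygotes. The likely reason is poor entry, so your "array absent" class would fill with healthy cells.

Collect new images, handling wild type and knockouts together. Incubate them for 2 minutes in 250 µg/mL lysophosphatidylcholine, wash, and only then add the tracker (1:2000) and Cy3 anti-P25 for 45 minutes at room temperature. The buffer throughout is PBS containing 0.01% BSA, 2 mM glucose, 2 mM HEPES and 0.4 mM sodium bicarbonate.

Support for this is qualitative, and not every lab sees the same thing. Test it on a split wild-type sample, looking for a fluorescent periphery only in the treated half.

Select cells by P25 and morphology. Some will remain dark after treatment, so call those "undetermined" and report the stained percentage per line. Train on the patterns of stained cells, and validate predicted defects with fixed-cell immunofluorescence. A random forest is then a reasonable start.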